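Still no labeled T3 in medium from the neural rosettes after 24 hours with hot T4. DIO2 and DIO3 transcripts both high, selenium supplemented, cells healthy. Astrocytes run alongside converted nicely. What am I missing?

I'd measure DIO2 in sonicates, because medium from precursor-rich cultures can show no T3 even when the enzyme is active. The product has to survive and leave the cells for you to see it. Astrocytes export their T3 readily, so yours show that the tracer and detection work.

Sonicate washed rosettes on ice and incubate with about 1 nM freshly purified labeled T4 and 20 mM DTT for 1 to 2 hours at 37°C. Include 100 nM to 1 µM cold T3 to saturate DIO3, parallel tubes with 100 nM T4 to compete out the DIO2 signal, tissue-free blanks, and astrocytes as the positive control. Extract the whole reaction and measure labeled T3 and iodide, which should rise about equally. High DIO2 transcript doesn't guarantee active enzyme, particularly as T4 promotes its degradation.

If sonicates are active, the precursors may be retaining their T3, possibly bound to μ-crystallin. That is unproven, so collect both medium and cells at 2, 6 and 24 hours, using a small medium volume. If T4 is barely consumed and few counts are in the cells, suspect poor uptake or binding to albumin, and reduce the albumin.

Your high DIO3 could also hide the activity, since it converts T4 to reverse T3 and degrades T3 to 3,3'-T2. Look at your existing traces for T4 loss, reverse T3, T2 and iodide, compared with cell-free medium. Assuming outer-ring iodine-125, labeled reverse T3 or T2 points to DIO3. Excess iodide supports outer-ring deiodination, although it can come from reverse T3 as well as T4. The quickest follow-up is to give the rosettes labeled T3 and see whether it becomes T2. Check your supplement too, since standard B27 contains T3, which can induce DIO3. I'd switch to a T3-free version for 24 to 48 hours beforehand.

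If sonicates are active but neither cells nor medium contain labeled T3, DIO3 knockdown is the cleanest fallback. Little net T3 release may well be your real result, even if the rosettes make T3 for their own use.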